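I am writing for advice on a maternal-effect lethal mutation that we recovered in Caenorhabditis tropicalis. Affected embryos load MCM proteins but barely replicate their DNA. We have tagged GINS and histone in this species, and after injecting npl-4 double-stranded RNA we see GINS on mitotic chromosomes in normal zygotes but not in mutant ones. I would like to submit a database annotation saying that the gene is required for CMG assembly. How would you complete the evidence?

Hold the annotation, because helicases that assemble but never activate can also be gone by mitosis. Film the female pronucleus from the close of meiosis II, leaving NPL-4 intact. First verify that cdc-45 knockdown prolongs condensation, since this C. elegans readout needs replication to start on condensed chromosomes and may not transfer to your species. If it does, either defect should delay decondensation relative to wild type. During that delay, compare chromosomal GINS with the nucleoplasm. Its absence, with normal nuclear levels, supports your annotation. Its persistence, together with CDC-45, points to activation.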